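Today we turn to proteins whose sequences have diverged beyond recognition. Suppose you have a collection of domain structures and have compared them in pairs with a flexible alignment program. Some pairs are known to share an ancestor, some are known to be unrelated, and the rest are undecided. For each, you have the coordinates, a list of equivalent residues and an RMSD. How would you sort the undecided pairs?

These numbers come from a program that finds similar fragments, chains them together and moves them separately to improve the fit. That freedom helps it recognize equivalent residues in distorted relatives. But remember that one helix looks much like another. Unrelated proteins also offer matching pieces, and once those are moved into place, their RMSD falls sharply too. Capping the bends or charging for them does not cure this.

So let the program tell you which residues correspond, and do the measuring yourself. Return to the untouched coordinates, center both sets of matched Cα atoms, and find the single rotation that best overlays them. Take the RMSD over every match, including the ugly ones, because they reveal pieces that are arranged differently.

Now subtract an allowance for length: s = RMSD − mN, where N counts the matches. Low scores suggest homology. Learn m and the cutoff from your labeled pairs.

I have two cautions. A real relative with a wide hinge movement may fail, and we cannot assume this separates relatives from unrelated proteins sharing a fold.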